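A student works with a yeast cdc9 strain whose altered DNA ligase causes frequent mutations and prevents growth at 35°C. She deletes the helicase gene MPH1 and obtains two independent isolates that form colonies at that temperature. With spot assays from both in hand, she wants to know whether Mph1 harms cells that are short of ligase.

What should she measure first?

She should immunoblot ligase, with a loading control, in wild type, the cdc9 strain and both isolates after enough time at 35°C to deplete it in the cdc9 strain.

Why are two matching isolates insufficient?

The allele generates mutations, and poor growth favors any that stabilize ligase. Both isolates experienced that selection.

What would a restored band mean?

The cells no longer lack ligase, so they cannot answer her question. Whether a suppressor or the deletion restored it requires backcrossing, complementation and sequencing.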